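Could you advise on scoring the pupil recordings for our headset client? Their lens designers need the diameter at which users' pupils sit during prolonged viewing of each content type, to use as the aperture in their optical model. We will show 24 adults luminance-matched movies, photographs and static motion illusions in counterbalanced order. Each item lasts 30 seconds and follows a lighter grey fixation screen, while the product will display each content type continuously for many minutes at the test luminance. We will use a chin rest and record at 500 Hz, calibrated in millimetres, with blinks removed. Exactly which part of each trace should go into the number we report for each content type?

Start with the pupil just before an item appears. It has been looking at a lighter grey screen, so it is smaller than it will be at the test luminance. When the item arrives, the new pattern may cause a brief further constriction, and then the pupil widens. Widening is slower than narrowing: most of it takes several seconds, with a tail that can last ten or more. Averaging all 30 seconds would include this recovery and give the designers too small an aperture.

You might hope that counterbalancing removes this, but every item follows the same lighter screen, so all share the bias. Matching luminance makes the content types comparable without making their absolute diameters right. Subtracting the fixation baseline would not help either, since an optical model needs the actual size in millimetres.

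By 20 seconds, the recovery should be largely over. The pupil will still fluctuate, both spontaneously and with events such as movie cuts, but that also happens in real viewing and belongs in the average. Ten seconds per item, pooled over items and 24 people, should smooth it adequately. Your chin rest keeps the camera distance steady, and removed blinks simply leave fewer samples, of which you have plenty.

Then the recording stops, while a real user keeps watching. Over minutes, further adaptation could widen the pupil, and fading interest or drowsiness could narrow it. No window in these traces measures that, but the end comes closest.

Use seconds 20 to 30 of every item. Average the valid samples in millimetres, without baseline subtraction, then average within each person and content type, and report the group mean and between-person spread. I am confident this removes most of the fixation screen's effect. Tell the client it estimates prolonged viewing from 30-second exposures, since drift over minutes remains an unmeasured risk.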